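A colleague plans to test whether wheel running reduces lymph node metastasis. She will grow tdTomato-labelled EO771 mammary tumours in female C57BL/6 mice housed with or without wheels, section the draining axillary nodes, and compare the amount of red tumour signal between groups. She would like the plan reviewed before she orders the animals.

Most people would measure red area, perhaps keeping only CD45-negative signal. Here that includes follicular dendritic cells, which lack CD45 and accumulate tdTomato however well the tumour spreads, so a benefit of running could be hidden. I recommend scoring individual cells, although nobody has shown how this compares with total fluorescence. She should collect nodes at equal primary tumour sizes and stain at least three levels with CD21/35, IgD and DAPI. She should then exclude signal on follicular networks or inside macrophages and count intact, nucleated, red-filled cells lacking CD21/35.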